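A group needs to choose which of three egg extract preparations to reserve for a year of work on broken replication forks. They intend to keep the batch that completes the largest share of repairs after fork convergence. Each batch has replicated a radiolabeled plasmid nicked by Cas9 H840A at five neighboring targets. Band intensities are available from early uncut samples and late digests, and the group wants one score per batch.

Score the batches using gel-purified, endonuclease-nicked circles whose tandem nicks are protected by flanking Tet repressor. Omit repressor for the control. The reason follows from counting daughters.

Suppose a fraction f of N plasmids undergoes collapse. Each event gives one linear and one circular daughter, so L = fN and L + C = 2N. Early monomer signals therefore give f = 2L/(L + C).

The broken share of daughters is f/2. If a fraction r of these completes synthesis, the spanning fragment, normalized to a control fragment and the no-collapse reaction, ideally has signal

S = 1 − f/2 + rf/2.

After adjusting for replication efficiency, the score is

r = (S − 1 + f/2)/(f/2).

Error in S is multiplied by 2/f, which makes high collapse desirable and a single Cas9 target noisy. However, stacking Cas9 targets raises f while potentially driving r toward zero, probably through persistent binding. Good and poor batches would then score alike. Repressor-protected nicks bring f near one while permitting repair. Include slightly shortened fragments in S, because repair often deletes repeats.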